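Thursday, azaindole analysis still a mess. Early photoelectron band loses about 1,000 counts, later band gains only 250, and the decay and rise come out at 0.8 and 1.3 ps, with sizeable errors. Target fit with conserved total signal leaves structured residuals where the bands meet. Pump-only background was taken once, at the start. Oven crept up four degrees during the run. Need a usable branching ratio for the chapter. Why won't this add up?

Most likely it won't add up because you're forcing counts to be conserved when only population is. Each state has its own ionization cross-section, and the probe may reach only part of the later band. The later state might also ionize mainly to a higher cation state that is out of reach. Gaining 250 from 1,000 could mean 25% transfer, or complete transfer into a state that is four times harder to detect.

Band overlap or shifting is my next suspect, given where the residuals sit. A band that slides as it relaxes distorts the times from fixed windows, and with these errors, 0.8 and 1.3 ps may not differ anyway.

Then there's drift. Four degrees could raise the vapour pressure by roughly a quarter or more, leaving your single pump-only background too small. That matters most if you scanned the delays in order.

First compare negative-delay frames from the first and last sweeps. If they've grown, scale the background and normalize sweep by sweep. Then refit globally with one shared time constant, convolved with the cross-correlation, and let both spectra have free amplitudes. Clean residuals would mean the constraint was the problem. A remaining positive and negative pair at the boundary would call for a moving band centre. Add an intermediate only if the rise still lags in both halves of the run.

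Even a perfect fit gives only the branching fraction multiplied by the relative detection efficiency. To separate them you need calculated cross-sections at your probe energy (Dyson norms as a rough substitute, counting only cation states you can reach) or an independent yield. If the later band runs into zero kinetic energy, it's clipped, and you'd need a bluer probe, with a settled oven, randomized delays and backgrounds every sweep.

For the chapter, you can report the shared lifetime and the refitted amplitude ratio with errors bootstrapped over sweeps. Call it an apparent branching fraction, currently about 0.25 assuming equal detection, and show that a twofold efficiency difference either way gives about 0.13 to 0.5.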